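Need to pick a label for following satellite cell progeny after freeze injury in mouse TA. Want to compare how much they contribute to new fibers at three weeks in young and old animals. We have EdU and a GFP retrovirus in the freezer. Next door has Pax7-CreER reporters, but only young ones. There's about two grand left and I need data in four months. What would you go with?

I'd use EdU. Myonuclei don't divide, so a labeled nucleus inside a fiber came from a cell that replicated and fused, and in regenerating TA that is almost entirely satellite cell progeny. The retrovirus spreads unevenly and only catches cells dividing near injection time, so slower activation in old mice could masquerade as lower contribution. Pax7-CreER is the cleanest trace, but you can't age those mice in four months.

1. Secure the old mice now, since they could swallow your budget. Aim for six per age, at about 3 and 20 to 24 months, matched for strain and sex. Ask about local surplus animals or your eligibility for the NIA colony.
2. Pilot the labeling in two or three young mice during the first month. Standardize probe size and contact time, and keep the opposite TA uninjured.
3. Give EdU at 25 mg/kg intraperitoneally twice daily on days 1 to 7. This covers delayed activation and the final divisions before fusion, whereas a single early pulse dilutes out. Check your stock, as you'll need about 200 mg.
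4. At day 21, freeze the muscles in chilled isopentane and cut 10 µm cross sections at several levels through the lesion. Fix, run the click reaction, then stain for dystrophin and DAPI. Dystrophin separates myonuclei from satellite cells, while laminin encloses both.
5. Score blind, with the mouse as your unit. Report EdU-positive myonuclei per centrally nucleated fiber, the percentage of those fibers labeled, fiber size and regenerated area.

Running the main cohort in month two leaves time for analysis. If money is tight, buy fluorescent azide, copper sulfate and ascorbate separately, which is much cheaper than a kit.

Describe the result as myonuclei derived from proliferating cells. If you need evidence of Pax7 origin, use your neighbor's reporters for the pilot, finishing tamoxifen two weeks before injury and fixing before freezing to retain the reporter.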